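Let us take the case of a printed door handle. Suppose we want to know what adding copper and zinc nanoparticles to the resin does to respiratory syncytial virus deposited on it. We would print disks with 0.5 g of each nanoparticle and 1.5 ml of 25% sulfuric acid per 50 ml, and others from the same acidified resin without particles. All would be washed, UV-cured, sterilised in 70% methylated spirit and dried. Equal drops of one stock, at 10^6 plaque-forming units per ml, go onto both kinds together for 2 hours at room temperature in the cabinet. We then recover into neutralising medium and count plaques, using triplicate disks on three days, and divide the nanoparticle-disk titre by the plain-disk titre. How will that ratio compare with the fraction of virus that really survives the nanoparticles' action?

Let's write each titre as input, times background survival, times recovery, with one extra factor on the nanoparticle disks for the metals' action. We need to see whether everything else cancels when we divide.

RSV is fragile, so we might worry that two hours of warmth and drying will be credited to the particles. But both kinds of disk get the same stock, time and air. If background survival is 30% and the metals spare 10% of that, we recover 30% and 3%, and the ratio is still 0.1. This loss matters only if the controls approach the detection limit, and even a tenfold fall from 10^6 per ml leaves useful range.

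The acid is less obviously matched. We add roughly 4.5 mmol, and about 7.6 mmol of zinc could consume it, leaving the plain disks more acidic and making the particles look weaker. However, the disks are washed, cured and treated with aqueous alcohol, which removes accessible acid. Even emptying a 10 µm layer of unwashed resin into a drop would supply only roughly 1 mM acid equivalents, well within ordinary medium's buffering. Harming the virus would take much deeper leaching, which is unlikely from cured resin in two hours.

So we expect the ratio to approximate the true fraction surviving the nanoparticles' action, including that of the ions they release, with neutralisation ending exposure at recovery. Room-temperature decay divides out. If the nanoparticle disks give no plaques, we report an upper limit on survival.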